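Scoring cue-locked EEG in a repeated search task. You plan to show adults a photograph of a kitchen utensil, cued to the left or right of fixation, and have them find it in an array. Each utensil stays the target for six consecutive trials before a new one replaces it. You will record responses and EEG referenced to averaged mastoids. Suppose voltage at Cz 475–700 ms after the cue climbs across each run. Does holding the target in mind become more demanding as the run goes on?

Such data arise because a scalp electrode sums overlapping sources, so its voltage climbs either when a positivity grows or when a negativity shrinks. In adults searching for the same photographed object on consecutive trials, voltage at 475–700 ms is generally negative and becomes less negative with repetition. Meanwhile, response times, errors and contralateral delay activity (CDA), an index of visual working memory storage, all fall. Scoring the window as the late positive component (LPC), where more positive means more load or effort, therefore suggests growing demand just as the task gets easier.

The source of the rise is unsettled. Photographs may evoke a negative slow wave that shrinks, or a recognition positivity or lingering N400 effect may ride on an unchanged negativity. The following procedure works in each case.

1. Baseline the epochs to the 200 ms before the cue, and average presentations 1, 2, 3–4 and 5–6 separately.
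2. Inspect polarity at Fz, Cz and Pz, and draw scalp maps for each stimulus type. Note whether the waveform resembles the usual LPC or lies below zero.
3. Take separate mean voltages at 200–250 ms for the N2 (Cz), 350–450 ms for the N400, and 475–700 ms for the late window (Cz). The N400 is most negative on a photograph's first presentation, so one broad window would mix that effect into the late score.
4. Compute CDA as voltage contralateral minus ipsilateral to the cued utensil, at PO7/8 and P7/8 over 300–1000 ms.
5. Compare CDA amplitude, response time and accuracy across the same presentation bins. This step decides the question about load.

Expect faster, more accurate searches with a shrinking CDA. With that result, write that late voltage became less negative with repetition, and that performance and CDA weigh strongly against the utensil becoming harder to hold in mind.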